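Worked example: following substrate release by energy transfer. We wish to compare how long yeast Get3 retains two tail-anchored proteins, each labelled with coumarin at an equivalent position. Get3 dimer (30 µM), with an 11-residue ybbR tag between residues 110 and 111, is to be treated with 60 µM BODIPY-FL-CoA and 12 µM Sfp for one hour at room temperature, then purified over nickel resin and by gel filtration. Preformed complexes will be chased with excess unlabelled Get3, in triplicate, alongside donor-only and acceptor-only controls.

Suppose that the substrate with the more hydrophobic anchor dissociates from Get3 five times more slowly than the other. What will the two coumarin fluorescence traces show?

In each preformed complex, the coumarin lies close to BODIPY-FL on Get3, so energy transfer partly quenches it. When a substrate dissociates, it is far more likely to be captured by the excess unlabelled Get3 than to return to a labelled molecule. Its coumarin then brightens, at a rate set by dissociation from the original complex.

One might ask whether the labelling is complete enough. A 30 µM solution of dimer contains 60 µM tags, so there is only one equivalent of BODIPY-FL-CoA, and some sites may remain unlabelled. However, substrate on a dimer with no acceptor simply contributes constant fluorescence, while dimers with one or two acceptors give different amounts of recovery at the same rate. Incomplete labelling therefore reduces the amplitude without changing the time constant, and both substrates use the same Get3 preparation. Purification removes free dye, and the single-label controls account for bleaching and spectral overlap.

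For a single dissociation step, each trace follows F(t) = F(final) − [F(final) − F(initial)] × exp(−kt), where k is the dissociation rate constant.

Both coumarin traces will thus rise and level off near their donor-only values, with the more hydrophobic substrate taking five times as long to reach half its total recovery. When the faster trace is 50% complete, the slower will be about 13% complete, and when the slower reaches 50%, the faster will be at about 97%.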